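Parsimonious reconciliation roots a gene tree where the cheapest set of duplications, horizontal transfers and losses fits it to a species tree. In simulated prokaryotic gene families, making transfer more expensive gives more accurate roots, even when transfer is very frequent or the gene trees contain errors. Keeping the default costs, or making transfer cheap because it is common, therefore loses accuracy. The reason is unknown. Cheap transfers may let wrong roots fit too easily, or may simply leave more tied roots to choose among arbitrarily.

1. For reconciliation rooting, set loss/duplication/transfer costs to 1/2/5 rather than the default 1/2/3, and do not lower the transfer cost for transfer-rich families. Five works, but is not an established optimum.

2. Treat this as a partial fix. Heavy transfer pushes reconciliation roots toward the tips, and in real transfer-rich bacterial families the higher cost only slightly reduces this skew. Root such families by minimal ancestor deviation (MAD), which uses branch lengths to find the root that departs least from a molecular clock. In simulations with around 0.2 transfers per leaf (sequence in the tree) or more, even tuned reconciliation no longer beats MAD.

3. Do not abandon reconciliation because of gene tree error alone. In simulations with few events, around 0.05 transfers per leaf, tuned reconciliation beats MAD even on error-rich trees. At around 0.1, it wins on error-free trees but loses on trees reconstructed from sequences. These are true simulated rates, with duplications and losses rising alongside, so they are not cutoffs for inferred transfer counts.

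4. If you are unsure which situation applies, root your widely distributed families both ways and compare how often each method recovers a trusted, reasonably balanced deepest species split that transfers rarely cross. Near-tip reconciliation roots where MAD recovers that split suggest that the problem affects your data.

Reconciliation's advantage is known from simulations with a correct, undated species tree, and isn't established for real families or uncertain species trees. MAD worsens as lineages depart from a clock, and its support in real families is indirect, resting on plausibly balanced roots. Whether the higher cost also improves event counts isn't established. By default, use reconciliation at 1/2/5 when events are few and the species tree is trustworthy, and use MAD when transfer is heavy, or moderate with reconstructed gene trees.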